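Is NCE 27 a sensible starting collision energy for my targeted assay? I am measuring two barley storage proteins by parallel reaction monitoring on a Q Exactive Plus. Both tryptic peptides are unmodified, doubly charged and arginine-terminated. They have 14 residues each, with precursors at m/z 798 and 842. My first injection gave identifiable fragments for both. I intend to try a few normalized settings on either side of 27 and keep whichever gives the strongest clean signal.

Yes, go ahead. That default overshoots badly for short, doubly charged, arginine-terminated peptides around m/z 400-460. Those appear to break very easily and usually favor a direct CE of 10-12, so their search should begin at the instrument minimum. Yours have 14 residues and sit near m/z 800 or above, where NCE 27 is a reasonable start and tuning may gain little. Run your bracket in normalized units, plot the fragment areas, and choose a quantifier free of interference in barley digest. Keep 27 unless another setting beats it in triplicate.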